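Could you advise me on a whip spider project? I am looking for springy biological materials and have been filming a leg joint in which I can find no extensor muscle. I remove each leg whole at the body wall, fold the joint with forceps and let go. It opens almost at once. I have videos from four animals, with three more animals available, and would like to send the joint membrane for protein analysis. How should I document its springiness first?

First establish that the membrane is the spring. Detachment removes trunk pressure, but a narrow coxa (the basal segment) can retain hemolymph. Folding the leg then pressurizes that fluid, which reopens the joint.

Use animals freshly killed with ethyl acetate vapor, since ethanol fixation shortens muscles, and work in buffered saline. Inspect the coxal opening, then film comparable bends at each stage:

1. Test the attached leg with and without raised trunk pressure.
2. Detach it with its coxa and record successive trials. Gradual slowing may mean leakage.
3. Remove the coxa. Abrupt slowing points to retained fluid.
4. Cut both segments adjoining the joint at mid-length, leaving the ends open. Fast extension now supports elasticity.
5. If it still extends, cut the ventral membrane, sparing the dorsal hinge. Loss of extension implicates the membrane.

Steps 3 and 4 matter most, so postpone the protein work until they are done. This approach rests on a few qualitative observations in other arthropods, and cutting damages tissue. Confirm your result by measuring torque across angles at controlled pressures.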